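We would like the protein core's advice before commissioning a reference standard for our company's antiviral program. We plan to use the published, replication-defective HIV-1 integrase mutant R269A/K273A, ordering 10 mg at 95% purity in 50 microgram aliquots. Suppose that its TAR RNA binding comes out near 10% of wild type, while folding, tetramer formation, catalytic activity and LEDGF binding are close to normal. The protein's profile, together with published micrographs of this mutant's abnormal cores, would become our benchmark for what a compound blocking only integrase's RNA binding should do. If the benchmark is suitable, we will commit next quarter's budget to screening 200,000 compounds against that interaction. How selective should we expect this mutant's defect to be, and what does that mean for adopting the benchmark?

My first reading is that this mutant looks selective. Misfolding would explain weak RNA binding, but normal folding and catalysis argue against it. Failed tetramer formation and lost LEDGF binding are likewise excluded. TAR is only one RNA, although removing two positive charges should weaken binding to others too.

But would I see the same profile if the mutation broke something else as well? I could. LEDGF binds mainly the catalytic core, whereas these substitutions sit on the basic C-terminal domain, which has several partners. Nothing in the panel tests contacts with reverse transcriptase, assembly beyond tetramers, or possible contacts with the capsid lattice. Losing either of the last two could plausibly leave the genome outside the core, even with RNA binding intact.

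Can the micrographs settle this? They show the same two substitutions, so they carry the same ambiguity. Similar cores also arise from other integrase mutations and from compounds that aggregate integrase. Higher purity or more aliquots would not separate these explanations.

That matters in both directions. An aggregator could match the benchmark, while a compound blocking only RNA binding might give milder or different cores and be discarded. The mutant could also overstate the antiviral benefit available from your screen.

I therefore expect selectivity among the functions measured, but I cannot infer an RNA-only defect in the virion. A second defect is a substantial risk rather than an established fact, and I am confident these assays cannot exclude it.

I would use the protein as a control for reduced RNA binding, without adopting its profile and cores as the RNA-only benchmark. Before committing the screening budget on that basis, I would compare mutant and wild type for higher-order assembly and binding to assembled capsid and reverse transcriptase, including RNA-free conditions to distinguish direct defects from consequences of lost RNA binding.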